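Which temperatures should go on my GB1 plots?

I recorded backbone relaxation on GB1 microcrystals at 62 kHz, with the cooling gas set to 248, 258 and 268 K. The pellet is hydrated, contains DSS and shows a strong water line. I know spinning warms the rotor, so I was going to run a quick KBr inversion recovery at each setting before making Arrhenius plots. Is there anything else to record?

Yes, record that water line, because it reports from inside your sample. Against DSS, T ≈ 96.9(7.83 − δ), with kelvin and ppm throughout. If precipitant hydroxyls obscure it, substitute sealed neat methanol, whose line separation gives T = 409.0 − 36.54Δ − 21.85Δ² from around 180 to 330 K.

Inversion recovery alone can make the temperature range look 50% wider than it is, even when it follows the gas perfectly. Your barriers would then come out about a third low.

So collect the bromine shift too, keeping your protein's speed and flows at every setting. Convert it by T = T_ref − (δ − δ_ref)/0.025, after subtracting drift and fixing the reference at a known temperature with slow rotation. Convert T1, in seconds, using T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. These can be about 10 K apart, though people's results conflict, so see what yours do.

Judge absolute agreement and range agreement separately. Plot the proton temperatures if another range matches within 1–2 K, and disclose any outlier without averaging it in. With no match, show fits for every scale.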